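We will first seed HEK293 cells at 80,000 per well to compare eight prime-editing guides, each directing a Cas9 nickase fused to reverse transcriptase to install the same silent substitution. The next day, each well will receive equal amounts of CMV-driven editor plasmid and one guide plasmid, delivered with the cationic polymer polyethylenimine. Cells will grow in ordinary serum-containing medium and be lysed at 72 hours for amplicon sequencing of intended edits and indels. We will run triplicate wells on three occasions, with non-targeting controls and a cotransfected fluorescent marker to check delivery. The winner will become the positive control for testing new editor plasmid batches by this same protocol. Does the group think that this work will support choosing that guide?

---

Because all eight guides install the same substitution, they produce the same intended allele, so that allele's effects on growth or amplification cannot favour one guide. Reads with indels could amplify a little differently, but small length changes should barely shift the proportions, and you are scoring them separately. The non-targeting wells will show how much apparent editing comes from PCR and sequencing error.

Each guide does arrive in its own plasmid preparation, and purity can affect polyethylenimine delivery. However, the plasmids should be almost identical in size, so equal masses mean nearly equal copy numbers, and a preparation that transfects badly would also lower the cotransfected marker. Triplicates on three occasions will show whether the ranking survives changes in cell condition. A small residual bias might swap two nearly equal guides, but either would then serve as a positive control.

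The cells and timing will also shape the result. Mismatch repair, promoter strength and the 72-hour harvest all influence editing, so the winner might not lead in primary cells or with another delivery method. That would matter if you planned to use it elsewhere. Your batch tests will use the same cells, reagent and schedule, so you are selecting under exactly the conditions in which the guide must perform.

Finally, a very efficient guide could in principle hide a weak editor batch by exhausting the editable alleles. Prime editing after three days of transient transfection is usually well short of complete, though, and a positive control mainly needs to give a strong, repeatable signal when the editor works. An inactive batch would give background editing with any guide, while one that delivers poorly would reach fewer cells and lower the edited fraction even if editing within those cells were complete.

Yes, this work should support choosing that guide, and I am confident that the comparison fits the use you have in mind. Go ahead as planned.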